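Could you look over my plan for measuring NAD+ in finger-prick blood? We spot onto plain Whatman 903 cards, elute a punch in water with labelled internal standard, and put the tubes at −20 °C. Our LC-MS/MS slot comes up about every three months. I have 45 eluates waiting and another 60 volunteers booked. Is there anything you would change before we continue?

Yes. Add two volumes of acetonitrile to each new eluate before freezing, giving 67%, or collect on guanidinium-coated cards. Although NAD+ falls on the card, it can climb roughly 1.5- to 2.7-fold in water eluates at −20 °C, probably because enzymes survive drying. High readings from your 45 waiting tubes therefore cannot exclude deficiency, and adding solvent now will not reverse the change. Resample those volunteers, or extract spare spots whose storage you have validated. The evidence is limited, so compare fresh and stored aliquots over your own three-month wait.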